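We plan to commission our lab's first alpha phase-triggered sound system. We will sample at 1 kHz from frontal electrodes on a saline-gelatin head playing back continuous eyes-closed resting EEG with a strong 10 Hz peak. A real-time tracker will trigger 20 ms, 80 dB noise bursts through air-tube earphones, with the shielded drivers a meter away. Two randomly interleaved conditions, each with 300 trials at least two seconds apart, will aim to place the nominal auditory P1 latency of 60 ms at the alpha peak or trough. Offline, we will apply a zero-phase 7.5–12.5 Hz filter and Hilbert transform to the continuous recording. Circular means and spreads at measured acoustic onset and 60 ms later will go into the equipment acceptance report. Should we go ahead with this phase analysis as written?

The main thing we should question is the zero-phase filter, because it uses samples from both sides of each time point. In a person, the burst would evoke a response with energy in the alpha band, and the filter would spread that backward, biasing phase at onset as well as at 60 ms. But our gelatin head hears nothing. Its playback continues regardless of the sound, so there is no evoked response or phase reset to smear, and the later samples simply improve our estimate.

Could the equipment supply a stimulus-locked transient of its own? The usual source is a driver beside the electrodes, whereas ours are shielded, a meter away and coupled by air tubes. An 80 dB burst through an earphone is also unlikely to shake the electrodes enough to compete with strong alpha. The tubes do delay the sound, but we use measured acoustic onset, so any uncompensated delay will appear as a targeting error, as it should.

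We also need phase to be well defined. A strong 10 Hz peak sits in the middle of our passband, and filtering the continuous recording avoids edges around each trial. Spacing of at least two seconds limits overlap between neighboring estimates, while random interleaving spreads drift across both conditions.

Does the 60 ms measurement mean anything without a real P1? It does, because we are testing whether the system hits the intended phase at a nominal latency. At 10 Hz, the advance is 0.060 × 10 × 360° = 216°. Taking the peak as 0°, we expect onset means near 360° − 216° = 144° for peak trials and 144° + 180° = 324° for trough trials. If the tracker works, these should become roughly 0° and 180° at 60 ms, probably with more spread because alpha wanders in frequency.

Yes, we should go ahead as written. We can be highly confident that this analysis will fairly measure the system's targeting accuracy on the phantom.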